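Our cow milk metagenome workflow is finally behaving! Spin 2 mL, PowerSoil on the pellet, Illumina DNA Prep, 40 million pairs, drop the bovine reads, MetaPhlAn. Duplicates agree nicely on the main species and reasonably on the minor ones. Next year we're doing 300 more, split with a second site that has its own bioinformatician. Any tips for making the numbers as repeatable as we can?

The biggest gain is probably standardising non-bovine depth. Host content varies with somatic cell count, so 40 million pairs can leave very different amounts for detecting minor species. Subsample your existing duplicates to find where agreement falls off, top up libraries below that, and compare diversity at equal depth.

Give both sites one containerised workflow, fixing the trimming, bovine reference, filtering settings, MetaPhlAn version and database. Exchange ten raw datasets first and confirm you get matching tables.

At the bench, agree on storage, spin force and time, fat removal, bead beating, DNA input and PCR cycles. Include a blank, a mock community and an aliquot of one frozen milk pool in every batch. Balance study groups across sites, and run about 20 samples at both to measure any site effect.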